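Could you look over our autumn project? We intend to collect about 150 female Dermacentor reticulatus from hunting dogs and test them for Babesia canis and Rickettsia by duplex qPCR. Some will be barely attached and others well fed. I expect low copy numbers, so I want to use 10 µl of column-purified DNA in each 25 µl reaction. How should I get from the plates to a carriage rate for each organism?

Run your screen as planned, but find out whether the negative extracts permit amplification before calculating anything. With female Ixodes ricinus from dogs and cats, that much extract can wipe out Borrelia or Anaplasma detection, even if the tick is flat. Findings vary between laboratories, and the effect is not established for your species or assay, so let your own material decide.

Take about 20 negatives spanning the feeding stages. Add Babesia and Rickettsia control DNA to the master mix at a low level that amplifies dependably by itself. Test each extract at 10 µl and 2 µl, alongside wells containing only the spike. Tally dropouts and late Cq values for each target, because a good Rickettsia curve does not vouch for Babesia.

If both volumes behave, calculate from your screen and keep spot-checking. If trouble remains at 2 µl, try diluting further or re-purifying, and spike again. If 2 µl removes it, rerun everything negative for either organism at 2 µl, unspiked, and count positives from both rounds.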